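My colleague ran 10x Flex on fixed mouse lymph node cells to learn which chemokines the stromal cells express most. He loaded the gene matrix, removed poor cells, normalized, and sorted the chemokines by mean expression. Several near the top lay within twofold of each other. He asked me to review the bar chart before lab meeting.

The close rankings are not yet supported. Each bar sums about three probes, and one can outperform another by more than a hundred times. A chemokine with a single effective probe could sit threefold below an equally abundant one with three.

He should first look at the probes individually. That means opening the raw probe-by-barcode matrix, keeping real cells from all samples, and taking each probe's mean with zeros counted. Dividing by the best mean within each gene reveals the weak probes, although this says little for scarcely detected chemokines.

I would then draw a second chart. Remove probes below 0.2 of their gene's best, take the per-cell average of those left, and normalize. Repeat with 0.1 and 0.3. Make sure each dominant probe appears in the expected cells, since it could be off-target, and that no removed probe marks a rare stromal subset.

Averaging is not proven more accurate, and neither chart shows absolute abundance. He should present both and point out which rankings move.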